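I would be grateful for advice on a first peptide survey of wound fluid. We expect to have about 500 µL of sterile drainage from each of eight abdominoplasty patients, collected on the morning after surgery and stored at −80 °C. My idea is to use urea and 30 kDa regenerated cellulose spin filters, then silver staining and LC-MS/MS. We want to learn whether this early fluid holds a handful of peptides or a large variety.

Filtering in plain urea and reading the filtrate as the whole peptide content would push you towards answering "a handful". Such fluid shows only a few bands that way, while adding 0.05% RapiGest or 0.1% trifluoroacetic acid brings more bands and more identifications. I would choose RapiGest, which gives the longer peptide list.

1. Set up two 100 µL aliquots per patient.
2. Give each 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with 0.2 mg of RapiGest, making 0.05% in 400 µL.
3. Wait 30 minutes at room temperature.
4. Centrifuge through rinsed filters for 30 minutes at 14,000 g, wash each with 100 µL of extraction buffer, and pool each wash with its filtrate.
5. View part on a 10–20% Tricine gel. Acidify another part, desalt it on StageTips and analyse it undigested.

You should see a few thousand peptides. If anyone does try a sample in urea only and gets a nearly bare lane, extract a spare aliquot with RapiGest and judge the fluid from that.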